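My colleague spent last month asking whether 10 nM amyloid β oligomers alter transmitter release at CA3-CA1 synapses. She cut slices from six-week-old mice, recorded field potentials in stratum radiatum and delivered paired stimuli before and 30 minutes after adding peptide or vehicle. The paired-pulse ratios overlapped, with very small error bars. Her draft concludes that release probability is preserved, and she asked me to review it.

The recordings are precise, but the draft should say that an unchanged ratio does not exclude altered release. Release can rise at this dose, although it can fall at around 400 nM. If the first pulse normally desensitizes AMPA receptors, oligomers that desensitize them beforehand could push the ratio up just as extra release pulls it down. Small error bars offer no protection against that bias.

The most valuable addition is FM1-43 unloading or pHluorin imaging at the same dose and exposure. Neither depends on postsynaptic receptors, so she should favor imaging if the measurements conflict.

As supporting evidence, she should equilibrate both groups in 100 µM cyclothiazide for at least 10 minutes to block desensitization. She can then record pairs at 25 and 50 ms before and 30 minutes after treatment. A larger first response with a smaller ratio would favor increased release.

The masking account is unreplicated, and labs differ on whether desensitization lowers the ratio at all. She therefore needs time-matched slices without cyclothiazide to learn what the drug does in her hands.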